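A measurement that responds to several things exaggerates whichever one gets sole credit. In voltage imaging, light from a whole cell is attributed to its surface membrane, although internal compartments also glow in one channel, probably because they are acidic. Their contribution varies, so cells can seem to differ in voltage until the analysis is confined to their rims.

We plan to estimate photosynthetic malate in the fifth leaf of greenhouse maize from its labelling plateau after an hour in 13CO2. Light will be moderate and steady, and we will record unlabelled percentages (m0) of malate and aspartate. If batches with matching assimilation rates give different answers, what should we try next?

An hour, like a whole-cell outline, admits more than the target. Non-photosynthetic malate probably labels over minutes and, like the internal glow, could inflate batches unequally, suggesting false differences in the C4 pool. Here the window to narrow is time. Experience differs among labs, so test whether it matters.

1. Record each plateau as an upper bound.
2. Quench replicates at 0, 5, 10 and 20 s, keeping later samples for checks.
3. Verify that m0 of aspartate, the reference for active labelling, falls in one phase towards zero.
4. Regress malate m0 on aspartate m0 across individual 0–20 s samples.
5. Take 100 minus the intercept as the active percentage, and compare it with each batch's plateau.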